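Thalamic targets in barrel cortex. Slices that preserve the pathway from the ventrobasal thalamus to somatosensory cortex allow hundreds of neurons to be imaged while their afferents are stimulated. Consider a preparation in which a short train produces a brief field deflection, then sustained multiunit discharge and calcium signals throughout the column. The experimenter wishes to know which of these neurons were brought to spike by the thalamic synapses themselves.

Keep the stimulus strong and silence the recurrent discharge, called an UP state, by changing the bath. The working current should evoke UP states consistently in normal ACSF and never in high-divalent ACSF, which contains about 4 mM CaCl₂ and 4.2 mM MgCl₂ without phosphate or sulfate. Monitor layer 5 in both solutions, and accept the setting only if the early field potential is preserved. Build the map in high divalents from at least nine trials, then verify that washout restores the original response.

Adjusting current alone can fail in either direction. Strong stimuli overcount, because calcium signals are too slow to separate direct spikes from recurrent ones. Weak stimuli undercount wherever the network ignites more easily than direct targets fire. This often appears true of auditory slices, although the evidence is modest and may not transfer to barrel cortex. Test a graded range of currents. If dependable, pulse-locked spikes emerge well below the UP-state threshold, normal ACSF may suffice.

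Elevated divalents can conceal marginal responders, and the surviving responses need patch recordings before they can be called monosynaptic.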